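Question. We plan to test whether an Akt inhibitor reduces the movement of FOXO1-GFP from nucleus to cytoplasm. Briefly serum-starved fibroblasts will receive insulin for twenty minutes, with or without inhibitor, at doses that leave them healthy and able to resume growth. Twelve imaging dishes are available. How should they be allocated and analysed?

Model answer. The design follows a single protein out of the nucleus and credits a pathway. That can mislead when the treatment kills cells, because several nuclear proteins may then emerge together. TNF with cycloheximide and z-VAD, for instance, releases both RARγ and RARα, so such experiments must budget for a comparison protein under each treatment.

That concern depends on a death stimulus, and there is none here. These are healthy cells carrying out a well-established export response, so all twelve dishes can go to FOXO1.

Run vehicle, insulin, inhibitor, and insulin plus inhibitor on each of three days. Measure the background-subtracted cytoplasmic fraction per cell, average within dishes, and compare the insulin response with and without inhibitor, treating days as the replicates.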